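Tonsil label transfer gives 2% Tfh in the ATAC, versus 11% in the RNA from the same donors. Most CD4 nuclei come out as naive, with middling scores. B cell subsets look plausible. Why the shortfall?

Most likely the Tfh nuclei are there but are being called naive. Gene activity scores separate CD4 states poorly, and in tonsil the B cells dominate the features used for integration. That fits your middling scores and plausible B subsets.

To check, subset the ATAC T cells, redo the LSI and clustering, and look at pseudobulk accessibility around CXCR5, PDCD1, IL21 and TOX2, against CCR7, SELL and LEF1 for naive cells. Higher BATF/AP-1 motif activity also argues against naive. If a Tfh-like cluster appears, repeat the transfer with only T cells on both sides, reselecting variable genes and calling peaks on the subclusters. Merge fine Tfh subtypes first, since they split the prediction score. If transfer stays weak, annotate those clusters by hand.

If the uncertain nuclei instead have low fragment counts or TSS enrichment, the problem is probably data quality. Filter more tightly or label them simply as CD4 T cells.

If good nuclei show no Tfh signal, consider a real difference between preparations, particularly if the assays used different tissue pieces or fresh versus frozen material, as follicle content varies. Compare Tfh as a fraction of CD4 cells for each donor, and check that the RNA's 11% really expresses CXCR5 and PDCD1, since that label may be generous. Until then, I wouldn't report the 2% as biology.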